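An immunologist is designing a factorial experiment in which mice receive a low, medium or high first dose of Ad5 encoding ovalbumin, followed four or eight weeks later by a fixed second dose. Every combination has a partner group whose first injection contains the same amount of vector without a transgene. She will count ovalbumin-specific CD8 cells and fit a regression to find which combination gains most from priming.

Let B(t) be the mean log response when buffer precedes the fixed dose by interval t. A first injection of d particles adds a vector term V(d,t), and its transgene adds G(d,t). Partner groups therefore yield C = B + V, while primed groups yield A = B + V + G.

Subtracting partners leaves G, although the gain she wants is V + G. Because previous Ad5 usually curtails or prevents CD8 and antibody responses to a transgene, V tends to be negative. It may also change with dose, so a combination could win merely by handicapping its partner most.

The remedy is one buffer-first group per interval. Fit and optimize A − B, then model C − B to recover V, confirming exposure with anti-Ad5 titers.

Estimate V with two-sided intervals for CD8 cells, and independently for any antibody or protection endpoint. Their signs need not agree, since antibodies can increase against epitopes on the capsid fiber or, without known cause, Friend virus antigens. Published experience is inconsistent, so check each sign locally.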